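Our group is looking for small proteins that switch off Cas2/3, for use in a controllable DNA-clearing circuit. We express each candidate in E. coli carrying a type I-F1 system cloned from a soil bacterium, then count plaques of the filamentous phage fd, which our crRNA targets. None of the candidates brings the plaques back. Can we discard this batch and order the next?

You could be discarding working inhibitors. In one I-F1 system, Cascade suppresses fd's close relative M13 without Cas2/3, so even complete inhibition might restore no plaques. Check yours by omitting Cas2/3.

If protection persists, rescreen by transforming with multicopy target and non-target plasmids separately, with inducer and full selection, in at least three independent experiments. Calculate non-target over target colonies per microgram. Cascade alone partly interferes, so expect a Cas2/3 inhibitor to lower this ratio only as far as the Cascade-only value. First confirm that the uninhibited system clearly exceeds that baseline.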